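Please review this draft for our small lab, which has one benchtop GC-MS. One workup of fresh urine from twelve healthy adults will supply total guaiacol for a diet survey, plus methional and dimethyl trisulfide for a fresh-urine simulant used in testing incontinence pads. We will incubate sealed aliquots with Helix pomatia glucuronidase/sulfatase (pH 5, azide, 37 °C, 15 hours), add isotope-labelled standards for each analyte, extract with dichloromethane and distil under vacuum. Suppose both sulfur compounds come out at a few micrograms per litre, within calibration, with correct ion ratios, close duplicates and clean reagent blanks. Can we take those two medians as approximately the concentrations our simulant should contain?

Your GC-MS will report how much methional and dimethyl trisulfide is present relative to standards added after the incubation. Molecules that were in the fresh urine and molecules formed overnight give identical peaks, so the question is whether your checks separate them.

Correct ion ratios make a coeluting interference unlikely, and the labelled standards should correct for extraction and distillation losses. Sealing limits evaporation, azide suppresses bacterial growth, and clean blanks exclude contamination from the reagents alone. However, those blanks contain no urinary precursors, and a reproducible side reaction would give close duplicates within calibration.

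Such reactions are plausible here. Urine contains methionine at milligrams per litre, along with carbonyl compounds that can convert it to methional by Strecker degradation. Conversion of roughly a tenth of a percent would account for your entire result. Methional can in turn release methanethiol, which can oxidise in the presence of other sulfur species to give dimethyl trisulfide. You are allowing fifteen hours at 37 °C for this chemistry, with a crude snail preparation that has activities beyond the two on its label. Either compound could also be consumed during that time, before the standards are there to track the loss. I cannot predict the net change, but it could easily be as large as the concentrations you measure.

The hydrolysis is appropriate for total guaiacol, because you want the conjugates counted. Your simulant needs the free odorants present at voiding, so for that purpose the incubation only adds error. Both compounds are potent enough that a severalfold error could alter how the pads appear to perform.

I would not adopt those medians, because they may substantially reflect the workup. Keep the digest for guaiacol, and measure the sulfur compounds in a separate aliquot of each urine, spiked with labelled standards at collection and extracted promptly in the cold without enzyme or incubation. That takes twelve more extractions on the same instrument, and those medians should set the recipe.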